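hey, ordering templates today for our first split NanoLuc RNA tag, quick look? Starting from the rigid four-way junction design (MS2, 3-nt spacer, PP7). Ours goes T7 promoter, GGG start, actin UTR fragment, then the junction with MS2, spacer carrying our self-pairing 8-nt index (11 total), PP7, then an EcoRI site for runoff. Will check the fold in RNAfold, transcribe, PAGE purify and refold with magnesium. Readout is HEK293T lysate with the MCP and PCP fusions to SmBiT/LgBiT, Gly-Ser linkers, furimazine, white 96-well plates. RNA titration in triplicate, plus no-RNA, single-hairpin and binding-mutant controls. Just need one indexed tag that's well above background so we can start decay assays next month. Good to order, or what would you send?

Looking along the construct, I find the ends unremarkable. GGG suits T7 initiation, and EcoRI runoff adds only a few bases, provided the site is unique. The actin fragment could pair with the tag, but your fold check should flag obvious cases. Excess RNA can separate the two fusions onto different molecules, which the titration covers, and your controls address background complementation.

The spacer is where I hesitate. The parent design works by holding MS2 and PP7 at a distance and angle that let SmBiT and LgBiT meet, and its three-nucleotide spacer is part of that geometry. A floppy tag might tolerate an insertion, but a rigid junction has little freedom to compensate. Going to eleven nucleotides could change how the arms stack and point, so both proteins might bind well and still give little light. Gly-Ser linkers offer some slack, but I would not assume it is enough.

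Does self-pairing rescue it by tucking the index away? Eight nucleotides can form only about two base pairs and a loop. If that hairpin holds, it adds another arm at the junction, and if it opens, you have a long flexible spacer. If the index is palindromic, it could also pair between transcripts. RNAfold could show both binding hairpins intact in any of these cases, because it does not predict their orientation in space. Your controls would not explain a dim result either, since none is expected to glow. Nothing in your goal requires the index to sit between the hairpins.

I would make one change before ordering: restore the exact parent junction with its three-nucleotide spacer, and move the index outside it, between the actin fragment and the tag, with a few unpaired bases on either side. Run that sequence through your planned fold check and send it. The eleven-nucleotide version might work, but I am fairly confident that it carries a substantial and avoidable risk of weak signal.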